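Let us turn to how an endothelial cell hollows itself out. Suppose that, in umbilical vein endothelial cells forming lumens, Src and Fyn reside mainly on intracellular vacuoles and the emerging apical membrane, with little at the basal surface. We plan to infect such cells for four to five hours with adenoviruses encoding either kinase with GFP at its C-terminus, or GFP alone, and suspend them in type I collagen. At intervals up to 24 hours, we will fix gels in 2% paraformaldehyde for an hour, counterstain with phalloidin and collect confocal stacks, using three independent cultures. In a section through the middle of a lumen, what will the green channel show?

I'll start with the newly made fusion protein. Src and Fyn reach membranes through their N-termini, both by myristoylation, with a basic patch assisting Src and palmitoylation assisting Fyn. GFP at the C-terminus leaves those signals intact. The tag could loosen tail-mediated autoinhibition, and overexpression could spill kinase onto other membranes, but erasing the polarity would require the misplaced pool to rival the correctly sorted one. I might see that in the brightest cells, but I would not expect it in moderate expressers forming normal lumens.

Next, the protein travels on vesicles and vacuoles that feed the apical surface. GFP faces the cytosol throughout, so it is neither exposed to vacuolar acidity nor released into the lumen when vacuoles fuse. Some protein will remain in perinuclear compartments, and any cleaved GFP will add a faint haze. Expression and chromophore maturation take hours, so the earliest samples may be dim.

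An hour in 2% paraformaldehyde should retain the fusion and much of its fluorescence. At imaging, the limitation is that the cell wall around an expanded lumen can be too thin to resolve its apical and basal faces. I would judge polarity where the cell thickens, particularly beside the nucleus, using phalloidin to help locate the outer cortex.

In a section through the middle of a lumen, I therefore expect Src-GFP and Fyn-GFP to give a green line bordering a dark cavity, with green rings and puncta in the adjacent cytoplasm and little signal on the collagen-facing surface. Vacuolar rings should predominate earlier, and the apical lining should become clearer towards 24 hours. GFP alone should fill the cytoplasm and nucleus diffusely, leaving vacuoles and lumen dark, with no enrichment at their membranes.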